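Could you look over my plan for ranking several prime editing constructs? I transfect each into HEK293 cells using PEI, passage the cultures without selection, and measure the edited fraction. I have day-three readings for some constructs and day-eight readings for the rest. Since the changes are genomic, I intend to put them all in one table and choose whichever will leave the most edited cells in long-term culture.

Each of your readings comes from a race between cells that took up plenty of plasmid and cells that took up little. The first group holds most of the edits but probably also bears most of the delivery damage. The edited share therefore tends to shrink after about 72 hours, even when the edit costs nothing, and your table would favor whichever constructs were read early.

Repeat the comparison side by side, sampling on days three, six, nine and onward until the values flatten. Rank only on matching late days. This pattern is thinly documented and does not hold in every system, so repeat the series whenever you change cells or reagent.

To separate an edit's effect from delivery, compete sorted, fully recovered positives 1:1 against negatives, and also against parental cells, for twelve days. A neutral edit stays near half.

For better lasting yield, try gentler transfection first, then a continuously selected piggyBac editor. Build it with CAG, as integrated CMV may edit weakly, possibly through silencing. If a construct disappoints after a week of selection, measure its editor expression before faulting its guide.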